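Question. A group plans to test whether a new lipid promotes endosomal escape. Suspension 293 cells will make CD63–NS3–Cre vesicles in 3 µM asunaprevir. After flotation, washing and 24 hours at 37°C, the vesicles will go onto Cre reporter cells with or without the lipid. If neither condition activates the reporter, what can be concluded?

Model answer. Very little can be concluded about the lipid. The test assumes that a step suspended during manufacture finishes in the purified product. Lifting a block does not guarantee this, and an unfinished step can make everything downstream look ineffective.

Here Cre must leave its anchor to reach the nucleus. Vesicles made under asunaprevir carry almost exclusively tethered Cre, and warming for up to 72 hours adds no appreciable release, for unknown reasons. A useful lipid could therefore be discarded.

The group should produce vesicles without asunaprevir, since cleavage appears slow enough to permit both loading and release. They should harvest at 48 hours, isolate at 4°C, and omit the warming. Before interpreting a negative reporter result, they should confirm by blot that free Cre is present and resists proteinase K unless detergent is added.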